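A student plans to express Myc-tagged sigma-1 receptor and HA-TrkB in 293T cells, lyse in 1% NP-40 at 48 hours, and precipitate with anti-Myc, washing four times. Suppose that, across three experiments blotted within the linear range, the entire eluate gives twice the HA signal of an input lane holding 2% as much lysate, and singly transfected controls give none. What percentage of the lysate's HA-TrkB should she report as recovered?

The calculation rests on what each lane represents. The input lane contains the HA-TrkB from 2% as much lysate as went into the precipitation. The eluate gives twice that signal, so it contains the equivalent of 4% of the starting material. Because the entire eluate was loaded and the signals were within the linear range, no further correction for loading or saturation is needed. The blank singly transfected controls argue against HA-TrkB sticking to the beads or antibody, and against the HA signal arising from the bait.

One possible concern is that overexpression in 293T cells could drive an association that the native proteins would not form in neurons. That is plausible for two abundant membrane proteins passing through the endoplasmic reticulum, and it would matter for a claim about neuronal physiology. It cannot change this figure, however, which describes only how much tagged TrkB was recovered from this lysate.

Another is that the anti-Myc beads may capture only part of the sigma-1 receptor, and some complexes may dissociate in NP-40 or during the four washes. These losses could be substantial, so the fraction associated inside the cells might differ considerably from the fraction recovered. Recovery already includes such losses by definition, so they call for no adjustment either.

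She should report that about 4% of the lysate's HA-TrkB was recovered (2 × 2%), describing it as co-precipitation with Myc-tagged sigma-1 receptor from 293T lysate under these conditions.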